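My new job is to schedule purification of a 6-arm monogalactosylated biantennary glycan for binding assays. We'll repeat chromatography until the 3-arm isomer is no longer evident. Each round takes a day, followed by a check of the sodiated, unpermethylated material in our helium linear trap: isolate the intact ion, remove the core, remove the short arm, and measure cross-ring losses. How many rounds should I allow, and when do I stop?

Leftover ungalactosylated glycan might seem likely to confuse the check, but it is 162 Da lighter and is rejected when I isolate the intact ion.

My stopping rule, though, treats any departure from a reference pattern as impurity. If the steps used to produce the measured ion also change its pattern, the assay supplies a constant apparent contaminant that no purification can remove.

In our check, the desired isomer loses its 3-arm immediately before the final fragmentation. That is known to favour the 90 Da loss, although the cause isn't understood. Subtracting the standard 1→6 pattern of 5:3.5:1 would leave about 30% of the cross-ring signal looking like 1→3, even in pure material. I could waste a week and much of the batch chasing it.

I'll book one round, with more only if needed. The endpoint for the 60, 90 and 120 Da losses is 4 : 6±1 : 1±0.5. A 90 Da loss above that range suggests a mixture, and fivefold dominance over both others marks 1→3. Once in range, I'll reverse the cleavages, stop if I get about 5:3.5:1, and label the batch as the 6-arm isomer with a minor isomer not excluded.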